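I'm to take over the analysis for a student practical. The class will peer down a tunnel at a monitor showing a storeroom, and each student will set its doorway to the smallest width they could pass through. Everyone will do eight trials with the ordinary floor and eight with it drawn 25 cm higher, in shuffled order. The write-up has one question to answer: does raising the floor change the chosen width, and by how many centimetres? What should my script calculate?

The customary move is to divide width by camera height minus floor rise, which can misstate experienced eye height. With a screen at the end of a tunnel, perceived eye level can miss the vanishing point and moves up with the floor. That matters when a conclusion rests on an eye-height value.

Ours asks only for a difference in centimetres, so eye height never enters the calculation. I'll average each student's trials at each floor, subtract ordinary from raised, and report the class's mean paired difference with its confidence interval.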